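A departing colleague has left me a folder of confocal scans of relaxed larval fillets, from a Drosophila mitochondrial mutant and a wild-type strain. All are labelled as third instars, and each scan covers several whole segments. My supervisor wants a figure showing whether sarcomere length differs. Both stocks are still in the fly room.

What else could separate these groups? A mitochondrial mutant may well grow poorly, and smaller larvae tend to have shorter sarcomeres, whatever the instar label says. Under pessimistic, proportional scaling, being a tenth smaller would cost about 0.85 µm. I could easily mistake that for a phenotype.

So I need two numbers from every VL3, its full length and its sarcomere spacing. I'll plot a subset by genotype, because the size trend hasn't been consistent across labs and I want my own slope. Before comparing anything, I'll write down a shared window, 400–500 µm if both strains fill it. Each larva then contributes one average from its eligible fibres. I'll count exclusions and confirm that the retained lengths balance. Poor overlap means fresh dissections of better-matched animals.

I must check the records for consistent pinning and for Tubby, which would shorten sarcomeres by itself. If the mutant fibres look hypercontracted, I'll present matched and unmatched values with body weights. These larvae might also be sluggish, which can lengthen sarcomeres, so I'll time their crawling.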